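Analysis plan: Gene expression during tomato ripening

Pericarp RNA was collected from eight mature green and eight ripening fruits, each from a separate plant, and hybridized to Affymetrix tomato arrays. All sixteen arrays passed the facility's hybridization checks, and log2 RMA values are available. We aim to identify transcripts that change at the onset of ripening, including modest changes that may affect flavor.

**Rationale.** RMA output can retain intensity-dependent skew, particularly when regulation is unbalanced. Tested directly, it can yield a list dominated by small artifactual changes. A fold-change threshold would sacrifice the effects we seek and leave the FDR optimistic.

**Diagnosis.** Before any testing, we will plot the difference between stage means against their average, with a lowess trend, and plot each array against the reference in step 4. If the trends lie along zero, we will test the existing matrix. A tilt, arch or S shape will trigger global rank-invariant set normalization.

**Correction.**

1. Delete control probe sets, leaving N rows.
2. Rank rows within each array and calculate each row's rank variance over all sixteen.
3. Remove the (N − 5000)/4 rows with the highest variance. Perform steps 2 and 3 four times altogether, keeping N fixed, to retain 5,000. Fresh ranking is needed because regulated genes displace unchanged ones.
4. For every probe set, calculate a reference r by averaging across arrays after dropping the highest and lowest 25%.
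5. For each array's values x, compute M = x − r and A = (x + r)/2.
6. Fit a lowess curve f(A) to M at span 0.25, using only the retained set to protect real ripening responses.
7. Interpolate to all probe sets and substitute x − f(A) for x.

**Verification.** Each curve must track its invariant points. Where intensity coverage is patchy, we will increase the span toward 0.5 and inspect both extremes. The plots should flatten, and mean within-stage variance should decrease.

**Testing.** We will apply moderated t-tests at FDR 0.05 and compare corrected and uncorrected lists. The count may fall or rise.

**Limitations.** Correction requires many unchanged genes at all intensities. It cannot recover a uniform global shift or remove gene-specific batch effects. Validation against known truth is limited to simulations, so lost hits will be labeled uncertain, and important ones will be checked by qPCR.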